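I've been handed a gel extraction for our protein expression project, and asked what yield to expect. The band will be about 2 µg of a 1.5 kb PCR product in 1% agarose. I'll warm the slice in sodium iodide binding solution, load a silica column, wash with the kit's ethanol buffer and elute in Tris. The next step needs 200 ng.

This involves heating a sample and then relying on a surface to surrender it, so good binding needn't guarantee good recovery. Protein taken through an iodide melt tends to remain on silica unless a reductant is added before heating, probably because oxidation crosslinks it into aggregates.

That trouble requires protein as the cargo, though. Whatever the project is for, my band is a PCR product. DNA of this length binds silica in chaotropic salt and comes off readily in low-salt buffer, which is exactly what the kit was made for.

I expect half or more back, so at least 1 µg, comfortably above what's needed. I'll dissolve the slice at about 50 °C, bind, wash, spin the column dry and elute in 30 µl of Tris, with nothing added to the melt.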